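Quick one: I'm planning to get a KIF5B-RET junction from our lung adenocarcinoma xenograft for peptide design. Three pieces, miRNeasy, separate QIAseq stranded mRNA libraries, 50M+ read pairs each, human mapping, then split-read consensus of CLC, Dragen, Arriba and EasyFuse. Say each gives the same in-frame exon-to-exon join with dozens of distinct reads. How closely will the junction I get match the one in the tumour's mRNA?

The only real way to get a mismatch would be for the join to have arisen during library preparation or alignment. The four callers see the same reads, so their agreement alone wouldn't exclude a library chimera. However, template switching and stray ligation generally give rare products with scattered breakpoints, often at short stretches of shared sequence. They would have to hit precisely the same pair of splice boundaries dozens of times in each of three separate libraries, which isn't realistic.

Misalignment is no better an explanation. KIF5B and RET are unrelated in sequence, and split reads contain the bases on both sides of the join, so you are reading it directly. Mouse stromal reads may map to the human genes, but they won't supply a KIF5B-RET join. The genes also lie megabases apart on chromosome 10, too far for ordinary read-through, and their fusion by inversion is a well-known lung adenocarcinoma driver.

With that many distinct reads, random sequencing errors drop out of the consensus. The genomic breakpoint is usually intronic and is removed by splicing, so you already have the sequence that determines the protein.

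Your junction should match the one in the tumour's mRNA exactly, base for base. Translate the read consensus in the KIF5B frame and design your peptides across the join.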